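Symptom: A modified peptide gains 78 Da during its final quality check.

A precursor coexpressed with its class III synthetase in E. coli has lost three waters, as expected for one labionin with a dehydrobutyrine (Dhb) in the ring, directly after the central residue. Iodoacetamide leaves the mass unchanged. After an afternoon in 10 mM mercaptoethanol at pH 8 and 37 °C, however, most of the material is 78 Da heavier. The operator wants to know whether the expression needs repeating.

Keep the batch. Leftover dehydroalanine is the obvious suspect, but labionin can strongly activate this Dhb despite the neighboring quaternary carbon, probably by distorting it. Mild treatment can then label most of the peptide within five hours.

Evidence covers only one scaffold, so check yours. Replace the ring-forming serines and cysteine with alanine, confirm threonine dehydration, and treat both peptides identically, sampling at one and five hours. Verify labionin separately by hydrolysis, derivatization and LC-MS. One growing adduct on verified labionin, with an unreactive linear control, supports activated Dhb.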